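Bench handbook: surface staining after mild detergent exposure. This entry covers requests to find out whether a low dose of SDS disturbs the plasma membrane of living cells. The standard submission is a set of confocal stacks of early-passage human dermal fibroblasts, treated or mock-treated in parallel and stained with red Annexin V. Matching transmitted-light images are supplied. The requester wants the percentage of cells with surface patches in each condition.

Count all surface patches and compare treated dishes with mock dishes. Patches need sorting by location in budding yeast, where old division sites expose phosphatidylserine without injury and must be recognized as chitin rings with Calcofluor white. Human fibroblasts have neither bud scars nor a chitin wall, so the submitted images are sufficient.

1. Confirm that both groups were stained live, for the same time, in the same calcium-containing buffer. Annexin V needs calcium to bind, and fixing beforehand can let it reach the inner face of the membrane.
2. Check that acquisition settings match, and code the filenames. This keeps exposure differences and the scorer's expectations out of the result.
3. Choose one brightness threshold and one minimum patch size for the whole set. Changing either between groups can create an apparent effect.
4. Inspect each cell from bottom to top, since a single plane misses patches. Call the cell positive if it has at least one distinct surface patch, wherever that lies.
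5. Record lysed and uniformly stained cells separately, with help from the transmitted-light images. They may be dead or dying, whereas the request concerns local changes in living cells.
6. Calculate 100 × (cells with at least one patch) / (all cells scored) for each dish. Counting cells prevents a few heavily marked ones from dominating.
7. Compare each treated dish with its mock partner, and summarize across independent experiments. The mock captures spontaneous staining and handling damage. Senescent fibroblasts can show spots without deliberate wounding, which is a reason to keep using matched early-passage cultures.

Report both percentages and their difference as the frequency of local phosphatidylserine exposure. A reproducible increase supports a membrane effect of SDS, although it does not reveal how many cells were injured at some earlier moment.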